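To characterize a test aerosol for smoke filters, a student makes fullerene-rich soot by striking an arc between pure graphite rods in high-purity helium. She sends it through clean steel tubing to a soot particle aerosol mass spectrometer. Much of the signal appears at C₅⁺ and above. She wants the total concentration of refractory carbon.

1. When would these larger clusters be suspect?

They are suspect in smoldering biomass smoke, where the laser probably creates them by charring organics. There, only C₁⁺–C₄⁺ should count as black carbon.

2. Could that explain her spectrum?

It could not, because graphite in helium supplies no organics to char. Her large clusters represent carbon already in the particles.

3. How should she calculate the concentration?

She should add all the clusters as usual, including fullerenes, then divide the nitrate-equivalent total by collection efficiency and by a relative ionization efficiency calibrated for this material and ion range.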